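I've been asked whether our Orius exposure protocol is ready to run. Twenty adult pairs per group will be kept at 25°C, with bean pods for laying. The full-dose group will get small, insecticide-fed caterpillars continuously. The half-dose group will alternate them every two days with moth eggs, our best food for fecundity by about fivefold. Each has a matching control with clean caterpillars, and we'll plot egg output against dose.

What bothers me is that time with the food is standing in for food eaten, in animals that arrive in different condition. An organism's state doesn't reset when its surroundings change. I remember that yeast kept waiting longer in slow culture can need more sugar for upkeep afterwards, under identical conditions. That remains unexplained, but it tells me to look at the preceding days.

My full-dose bugs will have spent those days underfed, and the others feasting. So the "half" dose will be too generous a label, and I could report that the bugs tolerate an amount that they never swallowed.

The known behaviour of Orius on this schedule is to wait out much of each gap, probably on reserves, eating about a third as many caterpillars despite having no alternative. That makes my starting estimate 0.3 × 0.5, or 15% of the full dose.

So it isn't ready. I'll pilot several cycles, offer equal surpluses, count survivors at every change and add predator-free dishes. I'll start half the alternating pairs on each food, keep continuous feeding as the worst case, and plot egg output against measured consumption.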